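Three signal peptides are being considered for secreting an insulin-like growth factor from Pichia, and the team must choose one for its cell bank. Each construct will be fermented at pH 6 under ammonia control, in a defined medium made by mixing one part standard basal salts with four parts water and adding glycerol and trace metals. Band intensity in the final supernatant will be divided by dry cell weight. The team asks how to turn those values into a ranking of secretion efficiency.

The four parts of water dilute the phosphoric acid, which determines how much ammonia enters at setup. Each phosphate requires about 1.1 equivalents of base, so in mM, ammonium ≈ 1.1 × phosphoric acid − KOH. This leaves about 70 mM where the standard recipe holds 350, and pH feedback need not maintain it.

Now consider what the gel measures:

Final intact product = product secreted − product degraded.

The bands rank secretion only if the last term is small. In this medium it can abruptly grow to equal the first, even between daily samples, so the best signal peptide could score zero. Dividing by biomass cannot correct that.

Therefore, give every fermenter about 5 g/L ammonium chloride before titration and inoculation, adding nearly 100 mM to the reserve. The evidence is limited and the link to starvation is only plausible, so verify the protection with ammonium measurements and reducing gels every few hours from glycerol feeding onward. Top up early if ammonium is running down. Rank intact product per gram of cells at matched induction times, before any band declines.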